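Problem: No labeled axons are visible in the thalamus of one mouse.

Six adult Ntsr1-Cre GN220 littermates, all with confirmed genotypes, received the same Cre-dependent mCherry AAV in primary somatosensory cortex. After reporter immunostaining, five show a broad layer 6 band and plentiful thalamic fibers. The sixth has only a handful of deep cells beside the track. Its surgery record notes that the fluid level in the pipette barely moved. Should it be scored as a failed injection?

Yes. An empty thalamus can mislead after medial prefrontal injections, where Ntsr1-Cre sometimes labels accumbens-projecting layer 5a cells instead of layer 6. Labs disagree on that pattern, so prefrontal users should check their line, layers and both targets. This injection was in primary somatosensory cortex, where the line reliably marks corticothalamic neurons, as the littermates show. Few cells and an unmoving fluid level point to a blocked pipette. Exclude the animal, record the reason and analyze the other five normally. Confirm that the pipette flows before the next surgery.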